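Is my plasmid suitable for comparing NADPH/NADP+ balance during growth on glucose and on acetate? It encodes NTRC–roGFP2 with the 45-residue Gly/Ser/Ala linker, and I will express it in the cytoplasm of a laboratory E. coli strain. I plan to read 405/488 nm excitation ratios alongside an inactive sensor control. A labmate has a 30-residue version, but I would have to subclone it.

A fluorescent sensor reports on whichever compartment it occupies. That becomes a problem when this fusion is aimed at human mitochondria or plant chloroplasts, where the 45-residue version fails to accumulate and the 30-residue one is needed.

Your sensor is made in the E. coli cytoplasm and does its job there, with no organelle to enter. Both versions express in that setting, and their NADPH responses in vitro are essentially the same, so subcloning would gain you nothing. Calibrate with dithiothreitol and peroxide as usual, and run the comparison with your existing plasmid.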